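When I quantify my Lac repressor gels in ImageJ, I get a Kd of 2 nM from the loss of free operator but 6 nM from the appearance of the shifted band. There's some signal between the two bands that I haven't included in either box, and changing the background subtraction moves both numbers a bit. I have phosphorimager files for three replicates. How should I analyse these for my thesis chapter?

Use the loss of free operator. The signal between the bands is most likely complex that dissociated during the run, so it was bound at loading, and omitting it inflates the Kd.

On the original, linear-scale files, draw one box around free operator and another covering the smear plus shifted band. Subtract background consistently, using matching regions of the no-protein lane, and divide bound by total signal. Expect a value near 2 nM.

Fit each replicate separately with a floating plateau, using the quadratic binding equation unless operator is at least tenfold below Kd. Report the mean apparent Kd and SD, stating whether repressor is counted as dimer or tetramer. In the chapter, show the boxes on one gel and mention the 6 nM estimate and background sensitivity.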